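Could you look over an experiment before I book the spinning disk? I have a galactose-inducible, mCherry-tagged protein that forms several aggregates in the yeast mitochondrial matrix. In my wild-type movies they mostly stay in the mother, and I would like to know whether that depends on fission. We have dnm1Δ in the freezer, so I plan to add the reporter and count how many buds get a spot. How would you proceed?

Build two more strains first. Your dnm1Δ cells form nets that collect aggregates, so they may retain them as well as wild type, or better, even if fission matters. Correcting for mitochondrial volume won't remove that bias.

Delete FZO1 in your freezer strain, confirm that it is tubular, and make it your main comparison with wild type. Separately, delete MGM1 in dnm1Δ to probe leftover clustering through the matrix, which is thought to be discontinuous in that mutant. Slower clustering and more spot-bearing buds would implicate remodeling, though both strains also lose fusion.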